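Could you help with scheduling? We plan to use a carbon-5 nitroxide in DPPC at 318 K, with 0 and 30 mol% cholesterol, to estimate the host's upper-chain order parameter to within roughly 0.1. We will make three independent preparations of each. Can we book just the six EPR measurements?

Yes. You are letting a label speak for its neighbours, which misleads when the property measured differs between them. That can happen with timing. In simulated fluid DPPC, cholesterol slows the nitroxide about twofold, while the host gains order with little change in correlation time, and without the speed-up predicted by a fixed-diffusion cone model. The cause is unknown and labs' results are mixed, so any claim about times needs checking by fitting them separately from order.

You want only order, however, and under these conditions simulated probe and host agree to about your tolerance. Book the six measurements, pair one sample of each composition per session, and report the order parameters as approximate host values.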